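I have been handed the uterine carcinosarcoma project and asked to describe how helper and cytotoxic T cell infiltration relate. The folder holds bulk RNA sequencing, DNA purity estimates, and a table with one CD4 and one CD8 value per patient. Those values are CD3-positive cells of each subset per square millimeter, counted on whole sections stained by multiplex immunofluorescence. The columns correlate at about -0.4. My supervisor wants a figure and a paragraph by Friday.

An inverse relationship this strong makes me ask how the numbers were produced. Had they come from a linear-scale least squares fit to bulk expression, I would suspect a few signature genes with enormous tumor expression. Such genes dominate the squared residuals even after the reference is trimmed, handing shared T cell signal to one subset at the other's expense. At r ≤ -0.3, I would pool every tumor's top signature gene, exclude that pool throughout, and refit until r rose above -0.3.

But these values are counts of stained cells. No expression fit produced them, so no transcript could have traded signal between the columns. They are also densities per area, with nothing forcing them to sum to one. There is nothing to prune and no reason to merge the subsets.

I will proceed normally: review the staining quality records, plot CD8 against CD4 density, check that no single patient drives the trend, and give the correlation with its confidence interval. My paragraph will describe an inverse association in this cohort, without claiming that either subset suppresses the other.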